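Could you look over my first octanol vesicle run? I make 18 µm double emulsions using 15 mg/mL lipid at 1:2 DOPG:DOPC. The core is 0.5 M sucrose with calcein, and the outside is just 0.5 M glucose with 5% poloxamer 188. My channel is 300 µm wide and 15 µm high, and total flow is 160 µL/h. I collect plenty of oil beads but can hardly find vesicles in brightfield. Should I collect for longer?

First find out whether your vesicles are faint or broken, because longer collection will not cure breakage. Add a fluorescent membrane label and examine a small batch. Rings enclosing calcein are survivors, whereas oil beads in a glowing background with few rings indicate rupture.

My main suspect is 5% poloxamer without glycerol, which can burst vesicles as octanol pulls away. It works routinely in some labs and destroys nearly everything in others, for unexplained reasons, so let your images decide. If they show rupture, try 0.1% w/v (1 mg/mL) outside and 0.02% inside.

You may then see lingering oil caps. For salt-free solutions like yours, these fixes are worth testing, though they come from just one setup:

1. Reduce total flow to about 16 µL/h, taking mean speed from 10 to 1 mm/s. Your diameter-to-height ratio of 1.2 is already suitable.
2. Provide 30 mm of channel, giving about 30 seconds.
3. Move to 25 mg/mL lipid at 2:1 DOPG:DOPC.
4. If caps remain, spin for one minute at 2,000 × g, then check dye retention again.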